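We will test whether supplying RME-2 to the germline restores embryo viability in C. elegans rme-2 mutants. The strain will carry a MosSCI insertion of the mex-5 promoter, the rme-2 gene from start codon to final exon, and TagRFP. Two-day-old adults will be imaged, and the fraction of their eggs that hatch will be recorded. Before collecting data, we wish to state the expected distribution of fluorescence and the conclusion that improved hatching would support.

The usual approach predicts germline-only fluorescence from the promoter and writes off any gut glow as autofluorescence, which would overlook real tag in the intestine. Red-tagged genomic rme-2 under mex-5 rescues the mutant, but it can give intestinal signal too. We therefore expect improved hatching and red oocytes, and allow for a red gut.

The deciding analysis will compare whole transgenic animals with untagged two-day-old adults, imaged at identical settings in red and green. We will score intestinal cells distant from the gonad. A clear red-only excess will establish that the tag is present, while matching brightness and pattern will be scored as autofluorescence.

If there is an excess, hatching will show only that the fusion works. Our first attempted fix will be cDNA with synthetic introns at the same locus. It may not succeed, because the promoter fragment or insertion site could be responsible instead of the native introns. We will repeat both assays, and conclude that germline supply suffices only when hatching is restored without gut signal.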